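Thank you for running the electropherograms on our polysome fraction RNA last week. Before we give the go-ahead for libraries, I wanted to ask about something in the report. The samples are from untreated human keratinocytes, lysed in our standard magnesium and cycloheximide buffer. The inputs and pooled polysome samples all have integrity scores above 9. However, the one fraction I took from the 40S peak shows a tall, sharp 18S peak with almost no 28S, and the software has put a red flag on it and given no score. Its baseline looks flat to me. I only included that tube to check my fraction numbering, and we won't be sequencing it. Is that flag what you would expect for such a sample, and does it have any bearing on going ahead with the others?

Yes, that flag is exactly what I'd expect, and it has no bearing on the other samples. With scores above 9 for the inputs and polysome pools, you can go ahead with the libraries.

The 40S subunit contains 18S rRNA, while 28S belongs to the 60S subunit. The software expects total RNA with both peaks, so it often withholds a score when one is missing. A sharp 18S peak on a flat baseline indicates intact RNA, and the near absence of 28S confirms that you picked the 40S fraction and your numbering is right. There's no need to rerun it.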